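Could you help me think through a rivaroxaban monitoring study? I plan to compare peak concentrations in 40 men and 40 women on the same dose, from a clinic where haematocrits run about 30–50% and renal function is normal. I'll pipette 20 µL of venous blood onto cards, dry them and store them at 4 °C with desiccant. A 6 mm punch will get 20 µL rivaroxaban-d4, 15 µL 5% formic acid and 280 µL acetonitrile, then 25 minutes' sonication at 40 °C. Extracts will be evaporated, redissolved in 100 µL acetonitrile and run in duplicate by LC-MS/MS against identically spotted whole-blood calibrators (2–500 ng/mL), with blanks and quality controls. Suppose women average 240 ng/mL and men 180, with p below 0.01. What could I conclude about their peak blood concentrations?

You could conclude that, on the same dose, women in this clinic have higher average peak whole-blood rivaroxaban concentrations than men, by about 60 ng/mL, or a third.

With a fixed punch it is natural to wonder about haematocrit, but what matters is the difference between the group averages. Although individuals span 30–50%, women typically average only about four or five points below men. That would change the blood volume in a punch by roughly a few percent. Thinner blood also spreads further, leaving less in each punch, so this would slightly understate the women's values. Extraction can be a little poorer at high haematocrit, which pushes the other way, but recovery would have to fall by a quarter over those few points to create your result. That is implausible, and the individual variation mostly adds scatter that your statistical test already includes.

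The rest of the design supports the comparison. Both means sit well within the calibration range, the calibrators are spotted like the samples, and the deuterated standard corrects for losses after extraction and for variation in ionisation.

Report the means and their ratio of about 1.33, with a confidence interval, as whole-blood concentrations. The result does not identify the cause of the difference. Smaller body size and lower absolute clearance are reasonable candidates, and adjusting for weight and creatinine clearance would show how much they explain.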